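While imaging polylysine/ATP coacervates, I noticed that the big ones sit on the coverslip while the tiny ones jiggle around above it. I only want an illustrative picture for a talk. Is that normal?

Yes, that's completely normal. Coacervates are denser than the surrounding solution, so the big ones sink onto the coverslip, while the tiny ones settle so slowly that Brownian motion keeps them jiggling above it. Over time, many of those will merge and settle too.

For a good picture, I'd do the following:

1. Put a freshly mixed sample in a covered well or a sealed chamber with a spacer, so that evaporation doesn't cause drift.
2. Leave it for 10 to 20 minutes, which brings most of the visible droplets into one plane.
3. Focus through the middle of the settled droplets at 40x to 60x, using DIC or phase contrast. Brightfield with the condenser partly closed also works.
4. Keep the exposure to around 10 to 20 ms so the small ones don't blur, pick a field with a range of sizes, and add a scale bar.

If the big ones flatten into irregular puddles, they're wetting the glass, so image sooner or use a PEG-coated coverslip. If they already look round, your current slide will do. While you're there, record a short movie, since two droplets fusing shows an audience that they're liquid better than any still.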